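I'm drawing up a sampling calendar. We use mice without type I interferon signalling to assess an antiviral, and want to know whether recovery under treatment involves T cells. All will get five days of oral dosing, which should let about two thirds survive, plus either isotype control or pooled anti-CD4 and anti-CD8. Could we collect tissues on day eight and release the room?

The date depends on what a negative result would mean, and yours would rest on a single, maximal subtraction. Systems of interacting parts don't always decline steadily as parts are taken away, because what is left unpartnered can misbehave. A folded RNA can lose its shape when moderately shortened and regain it when shortened further, probably because stranded segments make wrong pairings until they too are cut off.

Your pooled antibodies jump straight to the shortest fragment. CD8 cells without CD4 cells, or the converse, might do damage that you would never see, and you could report that treated mice recover regardless of their T cells.

In this kind of mouse, survival can be significantly better after double depletion than after either single one. Other models don't show that, and your drug may change matters, so check directly. Put anti-CD4 alone and anti-CD8 alone on the same calendar as your existing groups, with about 25 mice each to detect a drop to 20% survival. Keep the room for roughly three weeks, maintaining depletion and weighing daily. Collect survivors' tissues at the end, since double depletion can prolong weight loss and raise late viral RNA without any clear difference on day eight.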